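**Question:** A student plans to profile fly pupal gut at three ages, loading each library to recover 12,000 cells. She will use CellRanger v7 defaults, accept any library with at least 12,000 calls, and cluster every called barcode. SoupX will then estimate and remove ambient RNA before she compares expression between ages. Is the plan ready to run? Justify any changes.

**Model answer:** Her acceptance rule catches a shortfall but treats any excess as success. Excess detections may be mere background, and using them to calibrate a subtraction risks taking too much from the real ones.

CellRanger v7 can call thousands of surplus low-UMI barcodes. These can increase SoupX's estimate severalfold, probably because an empty droplet has a contamination fraction near one. Overcorrection at just one age could then pass for developmental downregulation.

She should first inspect each log UMI histogram. Where surplus calls accompany a distinct low peak, she should rerun with `--force-cells` about 20% above expectation, here 14,400. Part of the peak must remain, or the cap may be excluding good cells and should be raised. She should then remove barcodes below each library's trough, unless they have distinctive markers, and recluster before running SoupX with the complete raw matrix.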